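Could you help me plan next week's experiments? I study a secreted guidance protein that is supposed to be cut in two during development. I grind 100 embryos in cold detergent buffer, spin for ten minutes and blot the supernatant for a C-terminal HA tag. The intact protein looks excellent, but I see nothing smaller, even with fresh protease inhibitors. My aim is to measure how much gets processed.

Pieces of one protein can differ in extractability, so your missing band cannot measure processing or establish degradation. Fly Slit's C-terminal piece appears around 80 kDa in some hands, but in others mainly after collagenase, around 40 kDa. That difference remains unexplained, so test your own protein.

Start by scanning all plausible sizes and probing the N terminus, where a fragment would indicate cleavage. Next, blot dissociation medium and the insoluble pellet boiled in SDS. Finally, compare collagenase-treated and untreated cells, blotting supernatants and pellets. A new band suggests matrix retention, unless collagenase also generates it from soluble precursor.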